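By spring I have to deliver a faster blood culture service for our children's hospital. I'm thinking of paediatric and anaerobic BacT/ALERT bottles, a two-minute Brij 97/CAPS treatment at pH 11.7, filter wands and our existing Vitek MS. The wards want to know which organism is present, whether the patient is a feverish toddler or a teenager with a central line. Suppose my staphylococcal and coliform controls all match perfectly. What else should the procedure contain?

Perfect controls would tell me only about species that already do well. This workflow misses *Cutibacterium acnes* in both seeded and patient bottles, even with formic acid. It also often misses *Neisseria meningitidis*, though that evidence comes from seeded bottles. I could meet the first in the teenager and the second in the toddler. Both identify from colonies, so ordering a larger library isn't the answer.

What matters most is having plates already growing when a spot fails. I'll write the procedure in this order.

1. Gram stain each positive bottle and phone the result as usual. Keep work on suspected meningococci inside the biosafety cabinet.
2. Put untreated broth on blood, chocolate and anaerobic agar as the rapid preparation starts. Do this for every bottle, since waiting for a failure wastes incubation time.
3. Lyse, filter and read a separate portion, releasing acceptable matches immediately.
4. Label anything without a match as unresolved, and tell the ward that identification is continuing.
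5. Read colonies from those bottles on the same instrument and database. Most should then have names, 18–48 hours later, although *C. acnes* may take longer.

I'm tempted to soften the buffer, since it might be bursting these bacteria along with the blood cells. But low cell numbers, poor transfer or resistance to extraction could also explain the failures, and milder lysis would fix none of those. Subculture works in each case, so I'll put my effort there.

Not every lab gets the same results with these organisms, which means I should check ours. I'll seed a few blood-containing bottles with each and set the direct answers beside the colony answers. I expect blanks for *C. acnes*, some blanks for meningococci and correct names from the plates. Any species that only the plates get right goes into our procedure as a colony identification, and I'll budget agar for every positive bottle.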